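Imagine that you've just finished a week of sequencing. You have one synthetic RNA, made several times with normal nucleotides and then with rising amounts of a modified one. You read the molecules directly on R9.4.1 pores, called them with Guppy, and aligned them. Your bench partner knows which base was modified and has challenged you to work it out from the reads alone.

You'll be tempted to sort the mismatches into four bins and pick the bin that grows fastest. You could easily answer U when your partner used a modified C. U is this system's shakiest call, and the extra errors can collect there, perhaps because the pore reads several neighbors at once. Would subtracting the control bins rescue you? No, because the increase itself sits at U.

So ask how much worse each individual site has become. Divide its mismatches by its matches plus mismatches, and take away the rate at that same site in normal RNA. Let the spread among your normal batches tell you how much coverage you need and what counts as noise.

Now line the sites up by that difference. Which letter crowds the top twentieth, compared with the bottom twentieth and the RNA overall? That's your candidate. Move the cutoff, and it should stay. Compare two normal batches, and it should go away.

This rests on thin evidence and can mislead for ribose methylation, so try it on a known sample too.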